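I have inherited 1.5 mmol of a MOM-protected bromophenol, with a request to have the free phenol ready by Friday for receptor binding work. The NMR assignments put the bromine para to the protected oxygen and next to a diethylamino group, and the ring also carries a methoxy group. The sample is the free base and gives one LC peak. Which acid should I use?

This ring is so electron-rich that HCl could remove its bromine or replace it with chlorine. HBr should be safer, since any halogen released is bromine, which can go back on. I will slowly add 0.45 mL of acetyl bromide to the substrate in 15 mL of dry methanol at −60 °C. After 30 minutes cold and about 12 hours at room temperature, I will confirm conversion and evaporate to the hydrobromide without aqueous workup. Evidence is limited, so I will first check a small portion's reaction by LC-MS for both impurities.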